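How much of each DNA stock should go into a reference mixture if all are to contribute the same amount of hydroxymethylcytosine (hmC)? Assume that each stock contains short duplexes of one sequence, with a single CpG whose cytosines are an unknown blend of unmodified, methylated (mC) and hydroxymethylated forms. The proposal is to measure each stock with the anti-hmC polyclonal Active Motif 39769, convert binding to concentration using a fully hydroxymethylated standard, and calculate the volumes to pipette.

Fully denature the stocks and the standard before adding antibody, and calculate the volumes from those readings. The reason follows from how the signal arises.

1. Let x, y and z be the concentrations of hmC/C, hmC/mC and hmC/hmC duplexes in a stock, where each pair names the cytosines on the two strands. The hmC concentration you need is H = x + y + 2z.

2. Below saturation, the background-corrected signal from intact duplexes is S = ax + by + cz, where a, b and c describe the response to each form.

3. On short duplexes, this polyclonal binds hmC/mC and hmC/hmC but barely binds hmC/C. Thus a is close to zero, and S is roughly by + cz. A stock rich in hmC/C looks weak, so you would add too much of it.

4. Calibration cannot restore the missing term. The fully hydroxymethylated standard measures only c, and a blank mC/mC control says nothing about a. Since the share of hmC/C is unknown and can vary among stocks, no common multiplier will repair the readings.

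5. Denaturation removes the partner that distinguished these forms. The signal becomes S = k(x + y + 2z) = kH, with k being the response to hmC in single strands. You cannot recover x, y and z separately, but the recipe needs only H.

To obtain that signal, heat aliquots of the stocks, the standard and an mC/mC blank for 10 minutes at 95°C in 0.4 M NaOH with 10 mM EDTA. Spot equal volumes of serial dilutions onto charged nylon, keeping them alkaline to prevent reannealing. Neutralise, fix, block and probe. Subtract the blank, and take k from the linear part of the standard curve, counting two hmC bases per standard duplex.

For each stock, calculate H = DS/k, where D is its dilution factor. To supply an amount Q of hmC, pipette a volume Q/H of the original stock.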